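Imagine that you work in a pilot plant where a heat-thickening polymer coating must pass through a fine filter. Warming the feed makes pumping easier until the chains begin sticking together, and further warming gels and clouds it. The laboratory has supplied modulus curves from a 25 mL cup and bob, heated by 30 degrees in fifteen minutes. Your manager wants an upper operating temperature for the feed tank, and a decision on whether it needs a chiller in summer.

Most of you would find the G′ upturn and subtract a degree or two, reasoning that so much liquid must lag behind the display. But the thermometer has a lag too. The display's error is approximately the ramp rate multiplied by the difference, sample lag minus sensor lag. If the sensor is slower, the upturn already reads low, and your subtraction might buy an unnecessary chiller.

Nobody should assume that sign, since the mechanism remains a hypothesis and reports conflict. Ask for fresh samples at four rates spanning 0.2 to 2 °C/min, with a thermocouple check in the liquid. Watch which way the onset travels, and use the value at which it levels off as heating slows.

Next, remember what you have located. The upturn can signal a pre-gel state, in which the feed is clear and pourable but already forming clusters. For a filter, that is the prudent limit. Put the tank's ceiling below it by your control margin, and compare that ceiling with summer feed temperatures to decide about cooling.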